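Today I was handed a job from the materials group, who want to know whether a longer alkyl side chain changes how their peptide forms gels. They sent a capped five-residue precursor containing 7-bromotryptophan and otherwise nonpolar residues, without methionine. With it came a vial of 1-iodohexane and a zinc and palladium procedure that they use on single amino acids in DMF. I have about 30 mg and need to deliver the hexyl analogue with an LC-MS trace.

I should settle the solvent before spending any peptide on coupling. Their procedure suits amino acids that dissolve easily, whereas a nonpolar pentapeptide may sit in DMF as a solid, barely reacting and gradually losing bromine. I could not count on heating or more iodide to fix that.

I will test a little at the intended concentration. If DMF does not dissolve it, I will move to three parts DMF and two parts DMSO, both anhydrous. Pure DMSO is tempting, but it tends to couple less well than a DMF-rich blend, perhaps because it binds the metals.

After degassing, I will add solvent, four equivalents of iodide and then peptide to 4.4 equivalents of dry, activated zinc and 10 mol% Pd(amphos)2Cl2 under argon. The sealed vial gets vigorous stirring at 40 °C for up to 48 hours.

Support for these blends is narrow, and 7-bromotryptophan is less reactive than the 6-isomer. I will therefore pilot both 3:2 and 3:1, integrate product, bromide and debrominated peptide separately, and scale up whichever gives more product.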